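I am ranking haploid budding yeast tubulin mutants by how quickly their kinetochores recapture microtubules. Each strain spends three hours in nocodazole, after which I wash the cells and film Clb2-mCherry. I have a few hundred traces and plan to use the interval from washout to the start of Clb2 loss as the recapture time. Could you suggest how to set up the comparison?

Add Mad2-GFP and check whether it is still at kinetochores when each cell starts losing Clb2. The decline shows only APC/C activation. Even after washout, over half of wild-type cells that fully degrade Clb2 may slip past an unsatisfied checkpoint, so your fastest mutant might simply slip most readily.

Film from G1 and set a Mad2 localization threshold at 1.1 times the highest G1 value. At degradation onset, score cells above it as slipping and those below as satisfied. Measure this split for every strain, and label your existing intervals "time to APC/C activation."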